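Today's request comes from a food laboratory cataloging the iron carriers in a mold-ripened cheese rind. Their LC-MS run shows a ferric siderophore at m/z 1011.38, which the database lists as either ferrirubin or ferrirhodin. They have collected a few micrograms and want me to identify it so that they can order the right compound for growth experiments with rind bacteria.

Both complexes fragment similarly, so I will first remove the iron from a portion with 8-hydroxyquinoline, then run MS/MS on the protonated ligand at 958.47. If it readily expels internal hydroxyornithine (130.074 Da) and holds on to all three acyl groups, it came from ferrirubin, the trans isomer. If acyl groups mostly peel off in 112.052 Da steps, it came from ferrirhodin, the cis isomer. A weak loss of 130 could merely be acyl plus water. Evidence for this rule is limited, so an unclear spectrum calls for standards.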